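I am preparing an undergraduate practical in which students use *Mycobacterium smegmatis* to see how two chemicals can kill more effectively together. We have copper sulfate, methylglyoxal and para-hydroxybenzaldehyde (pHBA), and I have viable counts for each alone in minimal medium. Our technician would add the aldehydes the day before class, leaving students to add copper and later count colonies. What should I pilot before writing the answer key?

Pilot the order of addition, because it could reverse your answer key. In *M. tuberculosis*, methylglyoxal increases killing when it accompanies copper, yet protects as a pretreatment. pHBA increases killing when given a day ahead, yet seems to protect when it accompanies copper. Your technician's convenient routine might demonstrate rescue to half the class.

That pattern comes from one strain background, and the protection has not been quantified, so let *M. smegmatis* supply its own answer:

1. Split one culture, and give each aldehyde at a nontoxic dose either 24 hours before copper or with it. Dilute methylglyoxal freshly.
2. Use several copper concentrations spanning partial killing.
3. Give each timing its own untreated, aldehyde-only and copper-only tubes, with equal time in the medium.
4. Plate from undiluted through about 10⁻⁶.
5. Work out I = log10(combination / aldehyde only) − log10(copper only / untreated). Extra killing makes I negative, while protection makes it positive.

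For each compound, adopt a timing that gives negative values in independent pilots, and print that timing in the handout.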